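Seeing manganese vanish from a hydroponic tank, I would have assumed that the lettuce had absorbed it. Apparently much of it never enters the plants, and may be precipitated or oxidised by microbes. Only tissue analysis gives uptake. When a substance has two destinations, a figure covering both exaggerates either one.

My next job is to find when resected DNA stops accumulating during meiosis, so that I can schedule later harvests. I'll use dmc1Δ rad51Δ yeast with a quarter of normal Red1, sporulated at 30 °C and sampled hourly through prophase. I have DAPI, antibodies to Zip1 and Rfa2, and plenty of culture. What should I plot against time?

Total Rfa2 per nucleus is tempting, but RPA has two destinations too. Resected DNA is my lettuce. The other is large clumps in DAPI-poor regions, common at low Red1 and present even without resection. They would lift the curve and, if they build up on their own schedule, shift my harvest time.

I therefore can't read whole-nucleus intensity as resected DNA. I'll plot clump frequency and chromosomal focus-and-track signal separately, from at least 100 Zip1-positive nuclei per sample. A rad50S strain with matching Red1, which breaks its DNA but can't resect it, will supply the clump cutoffs. The harvest time itself will come from following resection on a hotspot Southern blot.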